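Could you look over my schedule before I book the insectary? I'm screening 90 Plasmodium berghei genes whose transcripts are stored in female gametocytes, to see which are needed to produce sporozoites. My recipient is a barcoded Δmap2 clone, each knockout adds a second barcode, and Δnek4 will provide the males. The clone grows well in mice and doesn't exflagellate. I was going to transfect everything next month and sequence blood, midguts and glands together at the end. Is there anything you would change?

The natural first move is to confirm sterility and blood growth, as you have, and then launch the screen. Neither check covers events after fertilization. In this cross, Δmap2 is liable to give a reassuring 50% of barcode reads in blood, followed by smaller, inconsistent shares in oocysts and sporozoites. You would discover that only after using all your mosquitoes.

I would make barcoded Δhap2 your recipient and book a pilot first. The case for it isn't extensive, so verify it in your colony.

Take blood once selection is complete, from day 5 after transfection. Collect midguts about 12 days after feeding and glands at 21 days. In every replicate, divide the recipient's barcode count by the combined recipient and knockout counts. Proceed only if both mosquito stages stay around half, with a spread similar to blood. Otherwise, change recipients.

Then split your genes into three pools, each with known transmission-defective controls and four cages of roughly 50 mosquitoes. Score knockouts against their blood meal frequencies, leaving recipient reads out of the totals, and validate hits with individual clones.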